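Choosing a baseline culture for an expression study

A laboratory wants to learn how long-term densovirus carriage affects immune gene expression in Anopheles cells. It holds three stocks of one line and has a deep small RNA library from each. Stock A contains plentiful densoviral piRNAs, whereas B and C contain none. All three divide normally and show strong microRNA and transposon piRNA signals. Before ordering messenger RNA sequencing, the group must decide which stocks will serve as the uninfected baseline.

Neither B nor C qualifies until it has been tested directly. A persistently infected stock can lack viral small RNAs even when a related stock produces them abundantly. If such a stock became the baseline, the study could compare infected cells with infected cells and wrongly conclude that the virus changes little.

Host small RNAs establish only that the libraries worked. Extra depth cannot supply molecules the cells never made, and normal growth is common during persistent infection. Assign the stocks as follows.

1. Extract total RNA from each stock at the passage intended for the study.
2. Divide it into untreated, DNase-treated and RNase-treated aliquots, since densoviral DNA can accompany the RNA.
3. Prepare random-primed cDNA, with parallel reactions lacking reverse transcriptase. Amplify two viral regions and a host ribosomal protein gene, including positive and no-template controls.
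4. Interpret the treatments. A product that survives DNase and needs reverse transcriptase indicates transcripts. One that survives RNase indicates DNA, which PCR on extracted DNA can confirm.
5. Plot A's viral reads by position and strand, keeping 18–23 nt and 24–32 nt reads apart. A 21-nt peak on both strands suggests processing of double-stranded viral RNA. Localized, mainly antisense piRNAs may come from an integrated fragment.
6. Require the two amplicons to agree. Because integrated fragments also amplify, test outside the piRNA-producing segment if you suspect one.
7. Record infection status and small RNA response in separate columns. B and C remain "undetermined" until a confirmed positive makes them "infected" or a controlled negative makes them "virus not detected."

Only the last category can supply the baseline. If no stock qualifies, obtain and test another before ordering the sequencing. Complete misses are documented only sparsely and their frequency is unknown, so the decision must rest on each stock's own test.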